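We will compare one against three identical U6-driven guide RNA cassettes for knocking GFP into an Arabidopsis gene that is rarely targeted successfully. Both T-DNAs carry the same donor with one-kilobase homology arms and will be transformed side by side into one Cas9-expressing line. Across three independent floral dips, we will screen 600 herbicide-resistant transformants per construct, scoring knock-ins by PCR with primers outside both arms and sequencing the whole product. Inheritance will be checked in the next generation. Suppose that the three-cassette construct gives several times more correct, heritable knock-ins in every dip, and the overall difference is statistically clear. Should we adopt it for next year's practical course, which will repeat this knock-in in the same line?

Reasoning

Three identical cassettes form direct repeats, which can recombine in bacteria or attract silencing in the plant. Either process would tend to reduce guide production and erode the advantage of the larger construct. In the supposed result, that construct wins in every dip despite any such losses, so they are already included in its measured performance. Silencing over later generations matters little, because the course will make fresh transformants and a completed knock-in no longer needs the guide.

The donor can also integrate at random, leaving GFP and both homology arms elsewhere in the genome. Such copies lack the outside primer sites and should not give the expected product. Occasional PCR chimeras, or copies that acquire flanking DNA before inserting elsewhere, are conceivable, but both constructs share the donor and the assay. With both flanks required and the whole product sequenced, these are unlikely to explain a severalfold difference. Checking inheritance removes events confined to somatic tissue.

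More guide RNA may increase cutting at unintended sites, as well as producing more small insertions and deletions at the target. Faulty target alleles are not counted as successes. Unrelated mutations could matter in a study of gene function, but they would hardly compromise a class exercise whose aim is to recover this knock-in.

Herbicide selection favours plants with well-expressed T-DNAs, and the two constructs might differ in copy number or expression among the survivors. The benefit might therefore arise partly from something other than guide abundance. That would affect an explanation of the mechanism or an extension to other genes, whereas the course will use the same construct, target and Cas9 line. Although rare events give noisy counts, a statistically clear difference from 600 transformants per construct, repeated across three dips, is unlikely to reflect one lucky batch.

Given that outcome, adopting the three-cassette construct is well justified, and it is very likely to remain the better choice for next year's students.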